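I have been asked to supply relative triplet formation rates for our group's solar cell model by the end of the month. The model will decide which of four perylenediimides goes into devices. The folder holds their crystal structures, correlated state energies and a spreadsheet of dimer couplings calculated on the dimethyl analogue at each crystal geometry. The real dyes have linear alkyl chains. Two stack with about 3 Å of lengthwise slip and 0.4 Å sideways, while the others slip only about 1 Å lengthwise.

The rates go as the coupling squared, so I need to know whether that spreadsheet describes the real dyes. In the two strongly slipped stacks, hydrogens further along the chain may lie over the neighbour's π core, and methyl would have removed them. Such contacts can change a coupling up to about twofold, which means fourfold in rate. The change can go either way, so it will not cancel in my ratios. We could pick the wrong dye.

First I will open all four dimers with their chains intact and look for atoms near the partner's core. Where the chains stay clear, the existing couplings will serve as approximations. Elsewhere I will keep the chain through the contacting atoms, with ethyl as the minimum, preserving its crystal orientation and the slips and spacing.

For those rebuilt models I need ground, excited singlet, triplet, cation and anion monomer states, and CASSCF(8,8) is a reasonable start. I will mix both charge-transfer configurations into the singlet excitations and, separately, into the triplet pair, since omitting them costs roughly a factor of ten. The Hamiltonian and overlap elements of these initial and final states give V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²). I must check both excitons because the dark one may dominate.

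Ethyl has had little validation, so I will also run the full chains at one affordable level for every packing with contacts, extending the cap until the couplings agree.

Only then will I compare V² exp(−ΔE/2kT), where ΔE is the triplet-pair energy minus the singlet energy, including dynamic correlation. The existing energies can stay, because they hardly depend on the cap. I will pass the leftover truncation error along with each rate, and report a tie wherever the gap does not clearly exceed it.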